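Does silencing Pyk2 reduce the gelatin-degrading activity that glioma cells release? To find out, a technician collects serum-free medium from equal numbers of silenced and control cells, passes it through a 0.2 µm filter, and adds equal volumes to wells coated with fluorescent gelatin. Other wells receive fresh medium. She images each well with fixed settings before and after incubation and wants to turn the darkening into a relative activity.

Begin with how fluorescence can leave a coating. Enzymes can cut the gelatin into soluble fragments, and bleaching or leaching can dim it. Attached cells can also haul it aside, creating gaps that must be scored apart from digestion, especially when a knockdown alters their grip. These wells received only filtered medium, so there are no cells to pull, and the standard intensity calculation applies.

Background-subtracted brightness is approximately proportional to the labeled gelatin present. For each well, define the retained fraction as R = final brightness / initial brightness.

Fresh-medium wells give R₀, the fraction retained without secreted enzymes. If enzymes remove a fraction f, then R = R₀ × (1 − f). Rearranging gives:

f = 1 − R / R₀.

While loss remains proportional to time and enzyme concentration, f tracks the activity in the sample. Cell numbers and volumes were matched, so relative activity is the mean f for silenced cultures divided by the mean f for controls. A ratio consistently below one across independent collections can be read directly as reduced activity in the medium.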